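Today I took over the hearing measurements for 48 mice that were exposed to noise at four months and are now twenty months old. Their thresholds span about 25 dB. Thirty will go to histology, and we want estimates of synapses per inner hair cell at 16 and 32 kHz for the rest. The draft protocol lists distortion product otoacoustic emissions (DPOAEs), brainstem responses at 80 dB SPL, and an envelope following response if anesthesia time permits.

Sixteen months have passed since the noise, so I expect synapse loss spread broadly along the cochlea. That makes 60 dB SPL my priority for wave 1. The threshold spread tempts me to keep 80, but the louder tone predicts counts less well even when outer hair cell function varies, costing around half a synapse of accuracy. Nobody is sure why, although loud tones do recruit distant cochlear regions.

I will try 60 in the poorest ears first and average longer if the peak is unclear. Spare time goes to 70 and 80, each analyzed separately, since growth slopes should not improve matters. The envelope recording can go, because at best it would roughly tie wave 1 at 60 and add little in combination.

Using matching frequencies, I will fit synapses = b0 + b1 × amplitude, with DPOAE threshold as an optional extra term. This level choice rests on a single strain, so I will run repeated ten-fold cross-validation, keeping each mouse together and choosing levels inside the training folds. The model must beat both intercept-only and DPOAE-only predictions before I use it on the survivors.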